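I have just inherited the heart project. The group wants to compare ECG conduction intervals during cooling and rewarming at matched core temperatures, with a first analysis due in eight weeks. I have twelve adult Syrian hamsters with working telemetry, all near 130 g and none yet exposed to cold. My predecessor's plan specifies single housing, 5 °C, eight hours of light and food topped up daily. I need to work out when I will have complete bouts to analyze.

Those top-ups would leave me waiting around three months, because scarcity is a major cue for this species. I need approval for cold rationing, with rescue limits, and confidence that underfeeding won't distort our ECG comparison. I'll preserve 21 days of fed acclimation, since rushing apparently compromises rewarming, and hold weights within 115–135 g. Then I'll empty the caches and step daily food through 10, 5 and 3 g, staying at 3 g with water available. Only one laboratory supports onset near day 31, so I'll watch my traces and check breathing daily.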